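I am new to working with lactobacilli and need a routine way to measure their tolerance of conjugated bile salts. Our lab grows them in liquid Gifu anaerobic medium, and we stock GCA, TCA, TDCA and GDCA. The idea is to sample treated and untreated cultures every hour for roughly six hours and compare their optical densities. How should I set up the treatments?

Most people would start with every salt at 0.1%. With GDCA (glycodeoxycholic acid), however, an initially fluid culture in this medium can congeal, which ends repeated sampling.

Prepare that treatment at 0.05% so it lasts the six hours. Keep the remaining three at 0.1%. Having deoxycholate in common with GDCA is no reason to dilute TDCA.

Treat these doses as starting points, because the evidence is thin. Do a full-length practice run with and without bacteria, tipping and pipetting the tubes every hour. Wherever one thickens, reject its readings and retest with less salt.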